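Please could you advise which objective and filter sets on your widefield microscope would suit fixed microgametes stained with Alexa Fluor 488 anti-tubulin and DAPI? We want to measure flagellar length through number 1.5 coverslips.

Use a 100x oil objective of about NA 1.4, ideally a plan apochromat, with standard DAPI and GFP/FITC filter sets. I can't confirm what is fitted to that particular microscope, so check these specifications when booking. A 60x or 63x oil objective of the same NA resolves just as well and gives a larger field, provided the camera pixels are small enough. Look for 0.17 on the barrel, which matches your number 1.5 coverslips.

For Alexa Fluor 488, you want excitation around 470/40 nm, a 495 nm dichroic and emission around 525/50 nm. For DAPI, use roughly 360/40 nm, a 400 nm dichroic and 460/50 nm. Image sequentially with single-band sets, taking the green channel first because UV exposure can convert DAPI to a form that fluoresces green.

Aim for 65 to 100 nm per pixel at the sample. A camera with 6.5 µm pixels gives 65 nm at 100x without binning, but confirm the scale with a stage micrometer. Flagella rarely lie completely flat, so collect a stack spanning 3 to 5 µm in 0.25 µm steps. Set the exposure for the flagella, even if any residual gametocyte bodies saturate, as losing the faint tips shortens your measurements.

If you have yet to prepare the samples, settle the gametes directly onto poly-L-lysine coated coverslips and mount in antifade. This keeps them flat and close to the glass, where the image is sharpest.

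Measure in Fiji with a spline-fitted segmented line, or use the SNT plugin for flagella that cross several planes, since projections underestimate their length. Include only free gametes with both ends visible, and use DAPI to record whether each has a nucleus. About 50 per condition from each of three independent preparations, measured blind, is a sensible start.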